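A biochemist naturally assumes that a probe still attached after a denaturing gel has reacted with its target. Yet some fluorescent protease probes mark a serum protein even when built without their reactive group. Nobody knows why the signal survives. A reagent's celebrated feature need not explain everything it does.

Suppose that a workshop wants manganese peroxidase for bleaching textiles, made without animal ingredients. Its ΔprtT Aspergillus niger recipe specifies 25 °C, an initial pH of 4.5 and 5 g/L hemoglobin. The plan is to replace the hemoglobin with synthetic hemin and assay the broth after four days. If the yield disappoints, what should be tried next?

The substitution assumes that an ingredient works through its best-known part. But comparing a recipe with and without that ingredient cannot separate the part from the remainder. Heme resembles the probe's reactive group, and globin the rest of the probe. By chasing better heme delivery, the workshop may overlook the useful component it has just discarded.

Hemin can indeed fail in this fungus, while heme-free soy protein or skim milk at 5–7.5 g/L can restore hemoglobin's boost, even in a ΔprtT strain. The choice of protein matters. Serum albumin restores little, so testing only that would steer the search back to heme.

Some laboratories do find hemin helpful, so check both possibilities. Milk is excluded here, which leaves soy. Autoclave a 50 g/L stock for 15 minutes, use it at 5 g/L with and without fresh hemin, and compare daily with the original recipe. If soy alone keeps pace, drop the hemin.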